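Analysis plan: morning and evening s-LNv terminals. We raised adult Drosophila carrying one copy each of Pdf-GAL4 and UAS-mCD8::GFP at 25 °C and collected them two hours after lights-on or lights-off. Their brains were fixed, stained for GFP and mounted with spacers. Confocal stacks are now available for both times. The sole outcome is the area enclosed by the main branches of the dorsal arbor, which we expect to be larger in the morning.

The existing stacks will be used. Fixation would be a problem if we were counting the thin filopodia on s-LNv boutons, because these are lost even when the arbor keeps its shape. Such counts require freshly dissected, unfixed brains. Our outcome is defined by the main branches, and fixed tissue is suitable for measuring their spread. It also lets many flies be sampled within each time window.

An analyst unaware of collection time will make a maximum projection of each terminal, draw the smallest convex polygon around the main branches beyond the first dorsal branch point, and record its area. Torn or incompletely imaged arbors will be excluded before the files are decoded. Where both hemispheres are usable, their areas will be averaged to give one value per brain.

We will compare morning and evening with Welch's t-test and report the difference with its 95% confidence interval. Membrane-targeted reporters and temperature may influence remodelling, but both are matched here and will be stated with the result.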